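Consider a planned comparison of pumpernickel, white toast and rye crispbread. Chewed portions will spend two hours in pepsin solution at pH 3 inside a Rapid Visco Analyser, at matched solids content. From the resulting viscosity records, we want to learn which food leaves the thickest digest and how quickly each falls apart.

Each reading comes from the torque needed to turn a paddle at a set speed. It therefore describes the whole digest only if food and fluid are mixed. In the smooth cup, however, the paddle drags chewed cereal around and mixes it poorly. This is known only from passing reports, with no established cause or error size, so we have no correction to calculate.

It follows that we must look directly, stopping a pilot of each food early to check for a lump travelling with the paddle.

If there is one, we need a cup that mixes. Three plastic strips, each 1 × 1 × 50 mm, set vertically and evenly around the wall, provide it. They reduce the minimum gap to the standard paddle from 1.9 mm to about 1 mm. Since torque depends on geometry, the viscosities become comparative, and all foods need identical conditions.

Large fragments may catch in that gap, which would explain the brief spikes in baffled runs. Their disappearance thus only hints at disintegration speed, and longer spiking sometimes ends in finer particles.

So, if any food drags, we fit the strips, confirm mixing and rank all three by final viscosity at fixed settings.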